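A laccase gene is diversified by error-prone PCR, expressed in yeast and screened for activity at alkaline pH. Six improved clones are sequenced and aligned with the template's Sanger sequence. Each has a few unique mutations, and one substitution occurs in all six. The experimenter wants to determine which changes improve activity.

Library clones descend from whichever molecules pass through amplification and cloning. A scarce template variant can therefore reach a high frequency, f, while its copies accumulate different errors. If it is neutral, each winner carries it with probability f, and all six do with probability f^6. For f = 0.95, that is about 74%.

Interpreting unanimity thus requires f, which the template sequence cannot supply. Estimate it roughly by sequencing about four random, unscreened clones from this library. If they share the substitution, presume background, prioritize the unique mutations and confirm effects individually.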